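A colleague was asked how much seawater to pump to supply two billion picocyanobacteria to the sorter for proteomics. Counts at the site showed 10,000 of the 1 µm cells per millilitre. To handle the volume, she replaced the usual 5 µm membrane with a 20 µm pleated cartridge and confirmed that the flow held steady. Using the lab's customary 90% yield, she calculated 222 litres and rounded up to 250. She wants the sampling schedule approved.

Measure recovery with the new cartridge before fixing the volume. The customary yield belongs to the membrane. Fibrous filters catch cells far smaller than their rating, and a 20 µm cartridge, even a pleated one, can bring recovery down to around 60%. Her 250 litres would then supply only 1.5 billion cells, however steady the flow.

She should try 35 µm pleated polypropylene, which can perform as well as the membrane. That rating has limited support, so it needs checking on her equipment.

Have her pump culture diluted in seawater medium through the entire rig at working flow, replicating both cartridge and membrane runs. From cytometer counts, she should divide cells recovered by cells supplied, each calculated as concentration times volume. If the ratio of cartridge recovery to membrane recovery is clearly below one, she should go coarser. Once it is near one, she should confirm it with a full volume of site water.

The litres required are then 200 divided by that fractional recovery. Sorting will remove the extra plankton admitted.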